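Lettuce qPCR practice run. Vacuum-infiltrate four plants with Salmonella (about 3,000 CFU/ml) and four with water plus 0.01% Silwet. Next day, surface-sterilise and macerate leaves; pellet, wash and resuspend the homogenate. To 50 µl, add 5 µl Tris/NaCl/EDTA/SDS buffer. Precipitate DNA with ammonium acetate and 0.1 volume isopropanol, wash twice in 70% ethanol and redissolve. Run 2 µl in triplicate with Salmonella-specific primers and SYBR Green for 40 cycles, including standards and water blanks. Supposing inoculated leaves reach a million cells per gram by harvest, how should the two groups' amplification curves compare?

The expected signal depends on how much DNA reaches the wells. At a million cells per gram, even a few percent of the DNA from a gram of leaf would supply tens of thousands of genomes. With reasonable recovery, inoculated samples should cross threshold somewhere in the twenties, as a rough estimate.

The precipitation step will not give that recovery. Isopropanol is needed at about 0.6 to 1 volume, giving roughly 35 to 50% final concentration. Adding 0.1 volume gives only about 9%, at which DNA stays dissolved even with ammonium acetate present. Released DNA will therefore be discarded with the supernatant. The 70% ethanol washes come too late to rescue it, although DNA or unlysed bacteria trapped in debris may carry through. The salt and alcohol volumes may have been confused when the method was written down.

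Could the mocks read blank just because their extraction failed? They should contain no Salmonella target, so they would be blank with a good extraction too. The loss matters in the inoculated samples, where it can make heavily colonised leaves look nearly clean. Standards made from separately purified DNA will amplify normally and will not reveal it.

Before running this, change the step to about 0.1 volume of concentrated ammonium acetate and 0.7 to 1 volume of isopropanol. Take a mock homogenate spiked with a known number of cells through the extraction to check lysis and recovery, and use melt curves to identify late primer-dimer signals.

With that correction, inoculated leaves should give clear sigmoidal curves while mocks and water remain negative. As written, expect the inoculated curves to be late, erratic or flat, possibly indistinguishable from the mocks, and to greatly understate the Salmonella present.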